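How dead is a disabled component? Changing one supposedly essential splice-site base in a fluorescent reporter can leave many transfected cells glowing. Favourable neighbouring bases probably preserve some splicing, and with many plasmid copies, that is enough to score a cell as positive.

Similarly, a chloride channel mutant chosen because its slow gate stays open still closes that gate frequently. The brief closures blend with those of the fast gate and distort its measured kinetics. In both cases, suppressed activity survives and is counted as the real thing.

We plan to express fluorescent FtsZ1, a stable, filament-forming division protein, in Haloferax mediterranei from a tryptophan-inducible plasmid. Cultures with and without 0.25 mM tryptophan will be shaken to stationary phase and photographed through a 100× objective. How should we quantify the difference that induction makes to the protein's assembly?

The baseline again depends on suppression, and a sensitive readout can magnify whatever escapes. The resting promoter matches the damaged splice site, while its spots, like slow closures, could be pooled with events of another kind. Assembly would then seem independent of induction.

In the related H. volcanii, foci can be equally common in both conditions. Uninduced cells have several small spots, about a tenth as bright, that clear within 12 hours of regrowth. Induced cells have one bright, lasting focus, probably an aggregate. For H. mediterranei this is only a suspicion. Test it by measuring spot number and intensity against plasmid-free cells at 0, 6, 12 and 18 hours after dilution, and lower the tryptophan if bright foci remain.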